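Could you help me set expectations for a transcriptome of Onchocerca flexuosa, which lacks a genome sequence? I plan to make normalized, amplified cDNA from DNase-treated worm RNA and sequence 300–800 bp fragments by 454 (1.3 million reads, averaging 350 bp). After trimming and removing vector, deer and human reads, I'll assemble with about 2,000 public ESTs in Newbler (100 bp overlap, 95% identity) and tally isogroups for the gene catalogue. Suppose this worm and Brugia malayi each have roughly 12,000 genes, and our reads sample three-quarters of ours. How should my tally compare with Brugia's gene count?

Three-quarters of 12,000 is 9,000 genes, but getting 9,000 isogroups requires each gene's reads to join up. Newbler groups contigs connected by reads, so it cannot know that two unconnected stretches belong to one transcript. Your roughly 455 Mb of raw sequence would cover 9,000 transcripts of 1.5 kb about 30-fold, which would be ample if it were even.

The preparation works against that. DNase treatment can break RNA if it involves heating with divalent cations, and oligo-dT, if you use it, also primes within the A-rich stretches common in filarial transcripts. PCR favours short products and can underrepresent very AT-rich regions. Normalization only partly evens out abundance, while size selection discards short pieces. Trimming and 454 homopolymer errors then cost you some marginal 100 bp overlaps. Many weakly expressed genes will therefore assemble as separate islands, and 2,000 ESTs will bridge few of them. An average of just 1.33 isogroups per sampled gene would erase your expected shortfall, and roughly 1.5 to 2 is plausible.

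Normalization also enriches rare material you may not want, including unspliced RNA and deer transcripts that escape an imperfect reference filter. These add isogroups, although probably fewer than fragmentation does. In the other direction, some genes will appear only as singletons and some close paralogues will merge, but I doubt those losses will cancel the splitting.

I would expect your tally to match or exceed Brugia's 12,000, perhaps at roughly 12,000 to 20,000, even though you missed a quarter of the genes. That would not mean O. flexuosa has more genes. Report isogroups as assembled transcript clusters, align them to Brugia proteins, and collapse those covering different parts of the same protein. The number of distinct Brugia genes matched, together with recovery of conserved single-copy genes, will be a much better guide to completeness.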